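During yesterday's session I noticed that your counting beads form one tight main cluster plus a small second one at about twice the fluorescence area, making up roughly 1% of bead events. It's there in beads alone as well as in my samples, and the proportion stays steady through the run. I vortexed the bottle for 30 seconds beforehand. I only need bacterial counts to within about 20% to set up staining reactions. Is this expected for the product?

Yes, that's normal. A small, steady cluster at twice the fluorescence area is almost certainly doublets, meaning two beads stuck together or passing the laser together. Seeing it in beads alone shows that your samples aren't causing it.

Gate both clusters and count each doublet as two beads. Even ignoring them would shift your result by only 1 to 2%, far inside your 20% tolerance, so yesterday's counts are fine to use.

Keep vortexing as you are, pipette the beads straight away because they settle, and mix each tube again just before running it. Collecting at least 1,000 bead events keeps the bead counting error to about 3%.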